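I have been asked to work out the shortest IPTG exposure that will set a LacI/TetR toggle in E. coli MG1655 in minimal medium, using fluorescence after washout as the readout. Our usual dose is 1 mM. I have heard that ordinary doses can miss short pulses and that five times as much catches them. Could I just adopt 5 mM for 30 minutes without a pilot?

No, I need the pilot. The effect is established for the LacI/cI toggle pTAK117 in PB103, in LB at 31°C. There, 2 mM works continuously yet misses a 30-minute pulse, while 10 mM switches around a third to a half of the cells. Timing pulses only at the lower dose can overstate the minimum more than twofold. My circuit, host and medium differ, so that gives me a reason to check my dose, with no guarantee that raising it will help.

I will divide a single culture between 1 and 5 mM and expose portions for 30 minutes, one hour, two hours and four hours. I also need an uninduced sample, a continuously induced sample and a pulsed version of the construct lacking its feedback repressor.

After each pulse, I will wash twice and allow three hours of growth without IPTG, watching whether the higher dose impairs growth. The feedback-free cells should retain no lasting signal. Should they stay on, I will first try extra washes or longer regrowth.

Next I will score at least 500 individual cells per condition and calculate the fraction on. My threshold will come from the uninduced sample, because pulsed cells can be severalfold dimmer than continuously induced ones and I could otherwise discard real positives.

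Earlier switching at 5 mM would justify a full grid. Scaling to our dose, I would cross 1, 2.5, 5 and 10 mM with 15, 30 and 60 minutes, adding any concentration the strain will meet in use. Without earlier switching, I would try one still higher dose before settling on 1 mM.

Finally, I will follow persistence in our minimal medium, since fluorescence can fade as cells divide. Every minimum I report will carry its dose, switched fraction and time since washout.

I will run the two-dose comparison before changing the protocol.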